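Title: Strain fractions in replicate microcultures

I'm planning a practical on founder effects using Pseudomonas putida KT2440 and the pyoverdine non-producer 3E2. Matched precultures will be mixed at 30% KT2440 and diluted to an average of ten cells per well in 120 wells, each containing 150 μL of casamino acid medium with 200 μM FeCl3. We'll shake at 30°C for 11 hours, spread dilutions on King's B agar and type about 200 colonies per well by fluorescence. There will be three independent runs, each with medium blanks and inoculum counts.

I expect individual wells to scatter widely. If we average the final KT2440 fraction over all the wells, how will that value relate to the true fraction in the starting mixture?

Each founder has the same chance of being KT2440 as any cell in the mixture. If the strains grow alike, chance differences in founding and early division move individual wells up or down without shifting the expected fraction.

The main thing that could shift it is selection on pyoverdine, which is costly to make and useful when iron is scarce. Moving the mean from 30% to 35% would require KT2440 to multiply about 25% more overall, or roughly 2% more per doubling over ten or so doublings. With 200 μM FeCl3, however, production is strongly repressed and the siderophore is unnecessary, so an effect that large from pyoverdine is unlikely. That repression shouldn't spoil your typing, because the iron carried over is greatly diluted and colonies resume production on King's B.

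The average should therefore match the true starting fraction, about 30%, within sampling error. As a rough estimate, expect a standard deviation of 15 to 20 percentage points between wells and a standard error of 1.5 to 2 points for each 120-well mean. About 5% of wells will receive no KT2440, and those zeros belong in the average.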